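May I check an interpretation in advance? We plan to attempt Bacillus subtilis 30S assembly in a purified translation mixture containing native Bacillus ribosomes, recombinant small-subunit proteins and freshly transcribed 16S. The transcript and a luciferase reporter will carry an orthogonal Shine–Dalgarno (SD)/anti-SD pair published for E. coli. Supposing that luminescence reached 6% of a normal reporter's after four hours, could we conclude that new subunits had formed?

That inference rests on a small signal obtained beside an established, active population assumed to contribute nothing. Recognition is seldom absolute, and slight activity from the established population looks just like real activity from a weak new one. Your native ribosomes might supply the entire 6%, leaving you claiming assembly where there was none.

In E. coli PURE, leak through published SDs differs between labs, from undetectable to about 10% of normal. For Bacillus that is only grounds for suspicion, so test your own mixture first. Omit the 16S template, and compare the orthogonal reporter with a normal one and a ribosome-free blank. If the 6% persists, it is no evidence of assembly. If it drops to the blank, your interpretation is supported.

If you find leak, consider complementing both a standard strong SD and the native anti-SD, preserving their pairing and the start-codon spacing. In the E. coli system this can reach background, about 2%, but yours would need its own measurement. The new subunits needn't reject ordinary messages. Accept the pair if native ribosomes leave the reporter dark and light depends on the engineered 16S.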